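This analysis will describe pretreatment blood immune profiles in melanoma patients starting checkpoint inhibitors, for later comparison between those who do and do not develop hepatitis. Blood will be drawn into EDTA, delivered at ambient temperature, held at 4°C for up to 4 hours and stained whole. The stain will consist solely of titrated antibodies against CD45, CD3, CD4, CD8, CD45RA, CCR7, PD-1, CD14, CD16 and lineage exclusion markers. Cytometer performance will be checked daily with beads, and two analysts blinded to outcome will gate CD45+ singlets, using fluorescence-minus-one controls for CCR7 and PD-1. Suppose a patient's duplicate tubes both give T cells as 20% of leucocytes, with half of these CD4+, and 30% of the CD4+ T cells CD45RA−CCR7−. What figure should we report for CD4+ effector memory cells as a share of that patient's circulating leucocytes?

Your cytometer counts events carrying antibody fluorescence, so the first question is whether the wait changes which cells appear as CD45+. Losing neutrophils would shrink the denominator, and without a viability dye, dead cells could bind antibody nonspecifically and enter your gates. However, even raising a true 2.5% to 3% would require losing about a sixth of all leucocytes while sparing the T cells. Four hours in cold EDTA blood should cause very little death, and whole-blood staining avoids the selective losses of density separation and freezing. Chilling can shift some myeloid activation markers, but those cells remain CD45+ and are still counted.

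The other consideration is that effector memory cells are defined by two absent signals. If CCR7 were lost during storage or stained poorly, central memory cells would fill that gate even in a sample with no effector memory cells. Duplicates would still agree, and the fluorescence-minus-one control would look normal. But naive cells would also appear CCR7-negative, so a clear CD45RA+CCR7+ CD4 population gives you a positive control in every tube. With titrated antibody and this short hold, a modest change in brightness is plausible, but substantial misclassification is unlikely.

Report CD4+ effector memory cells as 3% of circulating leucocytes, from 0.20 × 0.50 × 0.30. Define them as CD3+CD4+CD45RA−CCR7− events, with CD45+ singlets as the denominator.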